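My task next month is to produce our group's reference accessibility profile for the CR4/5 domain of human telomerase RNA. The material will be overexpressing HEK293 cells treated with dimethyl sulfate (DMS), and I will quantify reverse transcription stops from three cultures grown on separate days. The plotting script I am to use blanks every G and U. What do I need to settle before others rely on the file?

The blanking has to go. It would hide any uridines that repeatedly beat the untreated control, and in this system those are good candidates for pseudouridine. I'll export every position, with a separate A/C file for folding as a precaution.

Whoever opens the profile might take a tall U bar for an odd conformation, so I want an annotation column. Published modification sites will help, but labs get different results on this overlap, and I should verify it in our material.

That means ordering the carbodiimide CMCT and making an unmodified transcript. I'll react both the transcript and DMS-free cellular RNA with CMCT, carry a cellular aliquot through without it, strip with carbonate at pH 10.4, and extend the primer. Only stops unique to the reacted cellular RNA earn the label "probable pseudouridine." I'll read the whole domain, because DMS overlooks about a fifth of CMCT-positive sites.

Until then, each reproducible U stop goes into the file as a possible pseudouridine, with no structural comment attached.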